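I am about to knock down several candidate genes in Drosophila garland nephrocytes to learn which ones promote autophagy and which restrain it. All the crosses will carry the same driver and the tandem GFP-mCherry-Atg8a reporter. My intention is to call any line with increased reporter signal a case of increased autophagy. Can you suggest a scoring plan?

That rule can reverse your calls. Nephrocytes lose green signal when Tor RNAi stimulates autophagy, and gain it when Atg5 or Tsc1 RNAi suppresses autophagy. Findings vary among laboratories, so begin by testing Tor and Atg5 knockdowns yourself, with imaging settings fixed. Provided Tor dims and Atg5 brightens, express each candidate's whole-cell GFP as a fraction of the control mean. Take low values as evidence of extra autophagy, and send important hits for electron microscopy. Should that test fail, score the candidates by a measure that follows both controls.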